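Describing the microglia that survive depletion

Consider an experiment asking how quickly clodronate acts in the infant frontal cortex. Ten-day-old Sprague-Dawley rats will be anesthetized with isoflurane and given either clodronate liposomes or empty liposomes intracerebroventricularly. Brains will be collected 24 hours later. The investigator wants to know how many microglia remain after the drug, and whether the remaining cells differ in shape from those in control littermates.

The suitability of this control depends on when it is given. In two-day-old rats injected under cold anesthesia, empty liposomes themselves decrease the amoeboid share of microglia, so stress experiments begun then need saline and uninjected comparisons. These pups are ten days old and receive isoflurane, conditions under which the vehicle leaves microglial shape detectably no different from saline a day later. The conventional design is therefore appropriate. Randomize littermates to the two treatments, score density and shape blind, and interpret differences from the empty liposome group as effects of clodronate.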